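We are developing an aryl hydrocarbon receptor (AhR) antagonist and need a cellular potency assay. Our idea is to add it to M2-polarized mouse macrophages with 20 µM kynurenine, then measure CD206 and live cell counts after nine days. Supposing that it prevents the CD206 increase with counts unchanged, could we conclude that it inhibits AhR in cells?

Toxicity is the familiar objection, but unchanged live counts would argue against it.

The difficulty is using a metabolite's delayed effect to report on one target. Over days, enzymes can make a product that signals elsewhere, and a drug interrupting any of those steps will score as a hit. Your compound might merely hinder kynurenine's conversion or its product's action, and you would be optimizing it against the wrong protein.

So you could not conclude that. This slow CD206 increase is likely mediated by quinolinate from the macrophages themselves, probably via NMDA receptors, Foxo1 and PPARγ, though AhR may contribute. First cross vehicle, kynurenine and quinolinate, using 20 µM of either metabolite, with the kynurenine 3-monooxygenase inhibitor UPF648, and confirm reduced quinolinate production. Run your compound against both metabolites too. If UPF648 stops kynurenine and quinolinate bypasses it, your assay depends on conversion, and you should measure potency with an AhR reporter instead.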